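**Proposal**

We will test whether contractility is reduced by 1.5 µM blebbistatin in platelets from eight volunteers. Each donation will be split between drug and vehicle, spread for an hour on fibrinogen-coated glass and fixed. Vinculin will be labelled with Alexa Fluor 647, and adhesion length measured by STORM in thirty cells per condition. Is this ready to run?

**Review**

Variation between volunteers is the obvious objection, but splitting each donation deals with it. I am more concerned that a partial loss is to be judged by a property that may need very little activity. Such properties stay at their maximum until the loss is severe, however precisely they are measured. Membrane biochemists meet this pattern when cold detergent fails to release either weakly or strongly raft-associated protein, making the two look alike.

Adhesion length is similarly undemanding, probably because residual myosin activity is enough to build a full-length adhesion. At your dose, traction should fall by roughly half while length barely moves, even by STORM. You would report little effect on substantially weakened cells.

Please change the endpoint before starting, because mild inhibition shows in how tightly the molecules are packed. Within adhesions, cluster the vinculin localisations with DBSCAN, starting at a 17 nm radius and 15 points. Check those values on controls and then hold them fixed. Expect larger clusters of lower density. On separate coverslips, use STED to measure actin intensity per bundle width and myosin IIA cluster intensity, both of which should drop. These changes are known at 3 µM blebbistatin and may be smaller at your dose, so pilot both concentrations, confirm force on microposts, and retain length as a control.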